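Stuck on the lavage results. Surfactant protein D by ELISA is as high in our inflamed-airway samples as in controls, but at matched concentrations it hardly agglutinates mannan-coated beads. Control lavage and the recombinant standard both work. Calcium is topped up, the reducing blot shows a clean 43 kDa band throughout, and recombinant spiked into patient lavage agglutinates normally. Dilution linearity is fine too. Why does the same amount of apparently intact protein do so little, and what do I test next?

My best bet is that the SP-D has lost its higher-order assembly. Agglutination needs dodecamers or larger multimers to bridge beads, and inflammatory oxidation or S-nitrosylation can break these into trimers. Those still register by ELISA and give 43 kDa on a reducing blot. Your spike result argues against a soluble inhibitor, and the clean band argues against major proteolysis.

Run patient, control and recombinant samples at matched SP-D on a native 3 to 12% gradient gel and blot, with no heat or reductant. A shift towards smaller species would support this. Size exclusion on Superose 6 with ELISA of the fractions is the quantitative alternative, and lets you compare agglutination by each form at equal concentration.

The other candidate is a damaged or occupied lectin domain. Test binding to maltose-agarose in 5 mM calcium, with EDTA and 100 mM maltose as controls. Small species that still bind indicate an assembly defect, whereas normal multimers that bind poorly implicate the lectin domain. Trimers bind less avidly, so interpret weak binding alongside size.

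If disassembly is confirmed, follow with a biotin switch assay for S-nitrosylation, using fresh aliquots protected from light and a no-ascorbate control. A nonreducing SDS blot will also show altered disulfide links. Incubating recombinant in patient lavage for several hours at 37°C would reveal ongoing damage that a brief spike misses.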